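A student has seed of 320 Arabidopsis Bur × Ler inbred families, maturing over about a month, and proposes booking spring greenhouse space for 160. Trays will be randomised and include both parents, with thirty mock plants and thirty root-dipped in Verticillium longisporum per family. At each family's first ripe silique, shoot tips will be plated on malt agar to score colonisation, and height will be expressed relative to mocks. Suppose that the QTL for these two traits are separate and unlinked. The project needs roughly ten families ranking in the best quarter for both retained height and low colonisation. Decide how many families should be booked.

One quarter of one quarter of 160 is ten, which presumably explains the proposal. That multiplication requires the two measured rankings to be independent. Even then, ten is only the expectation, with a standard deviation of about three.

Unlinked loci justify independence when each trait reflects its own loci plus unrelated noise. Is that true of these measurements? Randomised trays deal with bench position, thirty plants per treatment limit sampling error, and mocks remove inherent differences in stature. None of these equalises the time between inoculation and scoring.

Each family is scored at its first ripe silique, and those dates span about a month. Late families therefore spend longer infected and finish under warmer, longer spring days. Mocks share the weather, but they cannot correct for how weather or duration changes the disease. Both scores can thus depend on developmental timing, even though their resistance loci segregate separately.

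Which way would that push them? An early family may complete much of its elongation before stunting takes hold, yet its early flowering and senescence may favour fungal spread into the shoot. A late family may keep its tips clean while suffering a longer check to growth. That would make good height and low colonisation tend to occur in different families. The opposite is possible too, if longer exposure worsens both, so the direction is a risk that the stated facts cannot settle.

How much would it matter? With roughly normal scores, a modest correlation of minus 0.3 between the desirable traits cuts the overlap from 6.25% to about 3.5%. That yields five or six families from 160, and about eleven from 320. Under independence, 320 would yield about twenty.

Doubling is expensive, taking the experiment from 9,600 to 19,200 plants before parents. However, 160 has little better than even odds of reaching ten under independence, and discovering a shortfall at maturity would probably cost the spring season. A small pilot would take a full growth cycle and estimate the correlation poorly.

Book space for all 320 families.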